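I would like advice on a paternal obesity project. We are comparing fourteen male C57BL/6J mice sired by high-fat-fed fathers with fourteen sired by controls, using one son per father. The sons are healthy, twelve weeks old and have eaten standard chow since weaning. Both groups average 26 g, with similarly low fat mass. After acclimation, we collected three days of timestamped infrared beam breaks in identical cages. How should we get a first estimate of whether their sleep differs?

The usual approach scores at least 40 seconds without a beam break as sleep, and its flaw is that it can erase the excess sleep of obese mice. Substituting 20, 30 or 50 seconds does not repair that. A recent diet switch is also a problem, since sleep may change without a corresponding change in activity. Such experiments need EEG/EMG, with beam counts reported only as movement.

In your project, however, the obesity and the special diet belong to the fathers. The animals you recorded are healthy, equally lean and eating their usual food. For mice like these, the rule agrees with EEG about 90% of the time, so go ahead with it.

1. Check the files for recording gaps and faulty beams, and exclude affected periods so that missing data do not count as stillness.
2. For each son, calculate the time between successive beam breaks. Score every interval of 40 seconds or longer as sleep and the remainder as wake.
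3. Assign the scored time to the light or dark phase, dividing any interval that crosses a lighting transition.
4. Sum the sleep minutes in each phase and average across the three days, giving each mouse a light, dark and daily total.
5. Compare daily totals between groups with Welch's t-test, reporting the difference in minutes and its 95% confidence interval. Because you used one son per father, each mouse can serve as one observation. Treat the phase totals as secondary outcomes.
6. Plot estimated sleep and activity counts in two-hour bins to show when any difference occurs.
7. Describe the outcome as sleep estimated from inactivity, and include the cutoff, the sons' diet and their body composition.

This will give you the first estimate you want. Keep the conclusions to the amount and timing of sleep, since beams cannot distinguish sleep stages.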